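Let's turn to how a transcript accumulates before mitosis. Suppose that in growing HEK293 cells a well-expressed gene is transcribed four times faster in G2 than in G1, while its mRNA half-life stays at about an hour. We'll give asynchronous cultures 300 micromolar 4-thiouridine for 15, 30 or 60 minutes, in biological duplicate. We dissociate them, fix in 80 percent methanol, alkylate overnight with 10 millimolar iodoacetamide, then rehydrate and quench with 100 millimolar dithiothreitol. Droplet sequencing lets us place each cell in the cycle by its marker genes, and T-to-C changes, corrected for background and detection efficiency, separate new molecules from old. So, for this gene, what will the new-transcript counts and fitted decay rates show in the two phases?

We can write the new molecules per cell as (α/γ)(1 − exp(−γt)), where α is the transcription rate and γ is about 0.69 per hour. At steady state, roughly 16%, 29% and 50% of the molecules are new after 15, 30 and 60 minutes. Quadrupling α quadruples the new counts but leaves those fractions alone.

Does G2 last long enough for that to hold? We have a one-hour half-life against a phase of roughly three to four hours. Even after an abrupt switch, abundance closes half the gap to its new level each hour, and any rise during S phase gives it a head start. Cells just past the increase will have a high new fraction, which a steady-state fit reads as faster decay, while early G1 cells carrying inherited transcripts will show the reverse. This can noticeably skew cells near the transitions, but it fades within a few hours, and ordering cells along the cycle lets us account for it.

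Could 4-thiouridine change the rates we want to measure? High doses and long exposures can disturb ribosomal RNA processing and splicing. Here, though, exposure lasts an hour at most, typically replaces only a few percent of uridines in new RNA, and applies to both phases. Erasing our contrast would take a severalfold, phase-specific effect within that hour, which is unlikely. The label will not run out either, since each millilitre holds 300 nanomoles against roughly a few nanomoles used by a million cells. Its brief uptake lag may leave the 15-minute counts slightly low in both phases.

We should therefore see about four times as many new transcripts per cell in G2 as in G1 at each labelling time, with total abundance approaching the same ratio. Fitted decay rates should be similar, near 0.7 per hour in both phases, identifying increased synthesis as the cause of the accumulation.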